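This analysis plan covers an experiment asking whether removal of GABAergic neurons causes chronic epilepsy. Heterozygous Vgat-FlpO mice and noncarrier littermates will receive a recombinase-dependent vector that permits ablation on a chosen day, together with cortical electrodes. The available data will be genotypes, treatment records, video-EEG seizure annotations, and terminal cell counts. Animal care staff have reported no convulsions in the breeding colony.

The primary contrast will be between identically operated carriers randomized to ablation or vehicle. Carriers can seize without ablation, so noncarriers cannot isolate its effect and will be reported separately. Following two recovery weeks, continuous baseline recording will last at least seven days, and longer if seizures are rare. For each of at least four weeks from treatment, we will calculate the between-group difference in mean change from baseline in daily seizures. Weekly estimates matter because later rates may approach the carrier background. We will also check that control rates remain stable. Baseline seizures will limit any conclusion to aggravation of existing epilepsy.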